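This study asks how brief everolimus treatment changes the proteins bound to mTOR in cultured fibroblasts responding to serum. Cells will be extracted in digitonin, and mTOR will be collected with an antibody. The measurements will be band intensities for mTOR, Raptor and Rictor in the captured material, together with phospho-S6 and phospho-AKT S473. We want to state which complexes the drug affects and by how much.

**Expected outcome.** We expect both Raptor and Rictor recovery to fall below vehicle, even if phospho-AKT is unchanged. The acute mTORC1 selectivity of rapalogs describes signaling, which depends on kinases, phosphatases and feedback. It does not predict which associations survive extraction. Rictor will therefore be analyzed as an outcome and will never serve as a normalizer.

**Conditions and timing.** Each replicate will include starved, refed vehicle and refed drug cultures. Starvation will last twelve hours, with drug present for the last hour and throughout one hour of refeeding. Harvesting at the early AKT peak could miss slower changes in the complexes.

**Calculation.** Both partners and both phosphoproteins will be measured from the same lysates. For each partner, we will calculate:

Relative recovery = (partner / precipitated mTOR with drug) ÷ (partner / precipitated mTOR with vehicle).

We will report estimates with confidence intervals from at least four matched biological replicates, since one blot can miss a modest change.

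**Baseline comparison.** Refeeding alone can raise Rictor recovery by roughly a third. A drug value near the starved level would fit a blocked increase, while one clearly below it would suggest loss of existing association.

**Confirmation.** Reciprocal immunoprecipitation with denaturing blots will check any decrease. Sapanisertib, at the lowest dose that suppresses substrate phosphorylation, will test whether kinase inhibition alone explains it. This ATP-competitive drug may show the opposite pattern, lowering phospho-AKT while preserving recovery.

**Reporting.** Lower Rictor with preserved phospho-AKT will be called reduced recoverable association. By itself, it does not establish a failed precipitation, lost mTORC2 signaling or dissociation in living cells, because weakened complexes may separate during lysis. The mechanism is unresolved, and our expectation rests mainly on one cell line and detergent, so we will retest it if the cells, buffer or feeding schedule change.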